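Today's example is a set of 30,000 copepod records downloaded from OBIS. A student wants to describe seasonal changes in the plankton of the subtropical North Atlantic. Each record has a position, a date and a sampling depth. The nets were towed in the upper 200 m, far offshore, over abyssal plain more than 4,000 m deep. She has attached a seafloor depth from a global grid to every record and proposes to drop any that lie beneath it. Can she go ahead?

Recall when that filter becomes expensive. In compilations dominated by shelf surveys, it can remove about half of the records with depths and leave few benthic ones, probably because bottom samples sit right at the cutoff. There you would report it separately from a coarse depth-contour check, which removes very little.

But her nets stayed kilometres above the bottom, and ordinary grid errors cannot close that gap. She should apply the filter as planned. Losses differ among datasets, so she should count what it drops, then move on to her seasonal analysis.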